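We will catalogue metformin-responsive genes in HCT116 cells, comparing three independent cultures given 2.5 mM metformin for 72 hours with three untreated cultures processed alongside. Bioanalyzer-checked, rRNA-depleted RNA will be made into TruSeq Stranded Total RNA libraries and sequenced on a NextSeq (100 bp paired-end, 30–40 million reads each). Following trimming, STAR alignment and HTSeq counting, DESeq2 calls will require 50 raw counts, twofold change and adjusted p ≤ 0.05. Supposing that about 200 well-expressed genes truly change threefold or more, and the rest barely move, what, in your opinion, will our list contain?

I picture an HCT116 cell taking up metformin over several hours. Its respiration becomes partly inhibited, so it uses more glucose, releases more lactate and divides more slowly. By the third day its medium may be more depleted and acidic, while its untreated counterpart may be more crowded. Could I be measuring starvation or confluence by then? That would dominate if the cultures were overgrown or kept unfed in low glucose, but is much less likely with sensible seeding in the usual glucose-rich McCoy's medium. Some secondary metabolic response belongs in a 72-hour catalogue anyway. The few minutes of washing before lysis are shared by both groups and should change little.

Once the cell is lysed, its transcripts face depletion, fragmentation, amplification and counting, all of which favour some sequences over others. I wonder whether that could create changes that another method would not find. However, each gene is compared with itself in libraries prepared together, so length and sequence biases largely cancel. A false call would need a twofold distortion that consistently followed treatment, whereas variation between such cultures is roughly 10–20% for well-expressed genes.

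At 30–40 million reads, even allowing for the intronic reads in total RNA, those genes should have hundreds to thousands of counts. A threefold change is 1.58 log2 units against a cutoff of 1, and I estimate a standard error of roughly 0.2 with three cultures per group. That leaves a comfortable margin, and 200 changing genes are too few to upset normalisation.

I expect the list to contain nearly all of the 200 true responders, roughly 190 or more, with the correct directions and few if any false additions. Any misses should be the noisiest genes or those closest to the count filter. It will be a sound catalogue of direct and downstream responses to 2.5 mM metformin at 72 hours.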